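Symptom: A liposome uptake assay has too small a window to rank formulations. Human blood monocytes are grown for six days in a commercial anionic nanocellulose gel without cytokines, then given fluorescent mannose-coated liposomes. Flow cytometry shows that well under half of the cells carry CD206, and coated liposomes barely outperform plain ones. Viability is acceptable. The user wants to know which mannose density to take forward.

Likely cause: The gel is inducing too little receptor. Commercial anionic nanocellulose is typically carboxylated, and negative charge alone does not predict induction. At similar stiffness, expect roughly four cells in five to be positive with phosphate groups, half that with carboxylate, and fewer with sulfate.

Remedy: Replace the gel before ranking anything.

1. Autoclave 0.5% phosphorylated wood nanofibrils, carrying about 0.84 mmol/g phosphate, at 121°C for 15 minutes.
2. Keep dilution minimal by mixing one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture.
3. Dispense 40–50 µL per well of a 96-well plate and add serum-free medium to 200 µL. Add another 100 µL on day three.
4. On day six, check viability and CD206 against unstimulated and M-CSF/IL-4 controls from the same donor.

The evidence covers few donors and one phosphorylated material, so verify each supply. Then repeat the liposome series with and without a competitor such as mannan, and rank by the uptake that it blocks. Staining alone does not prove receptor-mediated entry.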